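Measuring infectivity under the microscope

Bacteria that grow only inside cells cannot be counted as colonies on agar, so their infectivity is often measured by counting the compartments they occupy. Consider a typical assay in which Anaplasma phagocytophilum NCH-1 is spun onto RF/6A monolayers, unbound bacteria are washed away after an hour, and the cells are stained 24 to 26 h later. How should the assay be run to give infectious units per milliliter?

The assay needs a step that keeps the first vacuoles intact until they are counted. Left alone, they begin releasing progeny at about 18 h. Primary vacuoles disappear as they empty, while small secondary ones arise nearby. The net loss is large: at 26 h, expect around fourfold fewer vacuoles per cell than when release is prevented.

1. Briefly sonicate the inoculum and immediately add duplicate twofold dilutions, 100 µL per well, to confluent cells in a 96-well plate.
2. Spin at 1,000 × g for 3 min and incubate for 1 h at 37°C with 5% CO₂. Wash twice with warm Hanks solution and add antibiotic-free medium.
3. **At 16 h after inoculation, add chloramphenicol to 105 µM and keep it on until fixation.** This stops both emptying and reinfection.
4. At 24 h, fix for 10 min in ice-cold methanol and stain with DAPI and anti-P44.
5. Average four 40× fields per dilution, where double-positive vacuoles number under 50 per field and halve between dilutions.

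Vacuoles do not fuse, so each represents one unit. Scale the mean to the whole well, multiply by the fold dilution, and divide by 0.1 mL.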